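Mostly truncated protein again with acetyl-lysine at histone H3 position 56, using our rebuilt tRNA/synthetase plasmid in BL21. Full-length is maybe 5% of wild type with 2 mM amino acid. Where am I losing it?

You're most likely losing it at the amber codon, where release factor 1 outcompetes poorly charged tRNA. Acetyl-lysine synthetases are slow, and 2 mM is low. Try 10 mM acetyl-lysine plus 20 mM nicotinamide at an OD600 of about 0.6, then induce H3 30 minutes later for three to four hours. Nicotinamide stops CobB removing the acetyl group. If the synthetase is inducible, turn it on before H3.

The next suspect is the rebuild. Sequence the whole plasmid, checking the synthetase mutations, promoters and tRNA flanks, and confirm that its origin is compatible with the H3 vector.

To separate these, run small cultures at 0, 2 and 10 mM, alongside the original plasmid if you have it. Improvement with dose points to charging, while better yield from the original implicates the rebuild. If amber GFP suppresses well under the same conditions, suspect the context at position 56 or excessive H3 expression, and lower the IPTG.

If truncation persists, move to an RF1-free strain such as B-95.ΔA, making sure H3 ends in TAA. Scaling up is also reasonable, since 5% of a good histone prep can be enough. Recover H3 from inclusion bodies, use a cleavable C-terminal tag if the fragment copurifies, and confirm acetylation by mass spectrometry.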